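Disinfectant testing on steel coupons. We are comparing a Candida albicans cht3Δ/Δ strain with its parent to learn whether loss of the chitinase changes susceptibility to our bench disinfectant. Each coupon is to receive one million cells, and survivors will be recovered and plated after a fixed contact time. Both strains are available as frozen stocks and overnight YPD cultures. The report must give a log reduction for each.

Log reductions are comparable only if colonies represent similar numbers of cells. In YPD broth, at 30°C or 37°C, this mutant forms clusters, and a cluster yields a colony until its last member dies. Killing can therefore be understated. The defect depends on growth conditions, so prepare both inocula as follows.

1. Streak the stocks on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v) and incubate for 24 hours at 30°C. The mutant appears to separate normally on this poor medium.
2. Restreak on fresh Winge agar for 14 hours at 30°C, so that both strains are equally fresh.
3. Harvest directly into PBS, wash and resuspend. A broth passage could restore clusters, and liquid Winge can induce filaments.
4. Inspect a few hundred particles per strain and divide cell bodies by particles. Evidence for normal separation is limited and qualitative, so require similar ratios before proceeding.
5. Count, load the coupons and calculate log10(untreated CFU/treated CFU). Record the medium and culture age, because wall properties may vary with both.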